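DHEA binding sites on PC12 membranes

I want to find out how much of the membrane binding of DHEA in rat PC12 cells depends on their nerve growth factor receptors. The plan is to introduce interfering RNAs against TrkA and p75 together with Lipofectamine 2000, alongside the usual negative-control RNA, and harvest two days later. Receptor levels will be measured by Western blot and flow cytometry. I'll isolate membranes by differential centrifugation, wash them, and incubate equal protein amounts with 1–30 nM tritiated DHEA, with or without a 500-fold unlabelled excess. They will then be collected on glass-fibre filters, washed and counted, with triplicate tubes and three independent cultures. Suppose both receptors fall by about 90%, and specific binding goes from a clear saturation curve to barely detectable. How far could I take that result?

One thing to weigh is whether transfection itself could wipe out binding, since cationic lipid can stress cells and alter membranes. Your negative-control cells receive the same reagent, wait the same two days and go through the same preparation. Provided total RNA is matched and the clear saturation curve comes from those cells, that curve shows directly that the sites survive the procedure. I would dismiss this explanation.

What the control does not share is the targeting sequences and the consequences of losing the receptors. An off-target effect, or a change in cell state, could remove another binding protein or alter what equal membrane protein represents. However, a normalization error would have to be roughly tenfold to explain your result, which is implausible in healthy-looking cultures, and ordinary PC12 cells growing in serum do not need NGF to survive. Nonspecific partitioning is subtracted within each preparation, so it need not be identical between groups. A chance off-target hit that nearly eliminates a separate DHEA site is possible but unlikely, and a second set of sequences or a rescue would close that gap.

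You could reasonably conclude that most, and possibly nearly all, of the high-affinity specific DHEA binding in these membranes depends on TrkA, p75 or both. Barely detectable binding fits well with about 10% of the receptors remaining. Report the percentage lost relative to control RNA, with an upper limit for the remainder, because a nearly flat curve will not give a reliable Kd or Bmax.

The double knockdown cannot divide the binding between the two receptors, or distinguish direct binding from a site that they assemble or maintain. Single knockdowns and binding to purified receptors would address those questions. The result also says little about low-affinity sites, which 1–30 nM ligand and filtration would largely miss.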